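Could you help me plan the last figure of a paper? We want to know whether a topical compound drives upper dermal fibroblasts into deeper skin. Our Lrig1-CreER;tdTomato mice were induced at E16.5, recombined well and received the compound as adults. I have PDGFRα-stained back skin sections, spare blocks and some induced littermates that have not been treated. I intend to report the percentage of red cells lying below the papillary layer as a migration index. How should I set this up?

The usual approach counts every deep red cell as a migrant, which assumes that the lower dermis was unlabelled before treatment. After efficient E16.5 induction, it already contains label. Lrig1-CreER then marks reticular fibroblasts, numerous dermal sheath cells and occasional Sca1+ cells in the fat, as well as the upper compartments. Your index could show migration for a compound that does nothing.

Your priority is therefore a measured baseline. Assign identically induced littermates to vehicle or compound and treat them side by side, breeding more if needed. Confirm efficiency in a pilot litter for any new cohort, since the same dose can recombine differently. A sparsely induced control, labelled mainly in arrector pili and dermal papilla, would create a false treatment effect. Include uninduced mice to assess leakiness.

Collect the groups at the same age and hair cycle stage. In each compartment, calculate red PDGFRα+ cells divided by all PDGFRα+ cells. Score sheath cells apart from fibroblasts between follicles, and mature adipocytes apart from stroma. Retain controls with reticular label.

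Plot one value per mouse. Estimate the effect as the mean reticular fraction with compound minus the mean with vehicle, and give a confidence interval. Do not borrow a baseline, because the existing evidence is thin and lacks a controlled dose series.

Next, stain the deep cells for Sca1. Dlk1 protein is absent at this age, and CD26 cannot establish papillary origin because most adult reticular fibroblasts carry it.

Finally, since your claim separates two lineages, run an E16.5 Dlk1-CreER trace under both conditions. In control telogen skin, that label should stay low in the dermis.

An increase over vehicle would support a change in the distribution of traced cells. Before calling it migration, consider whether labelled cells already living there simply multiplied.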